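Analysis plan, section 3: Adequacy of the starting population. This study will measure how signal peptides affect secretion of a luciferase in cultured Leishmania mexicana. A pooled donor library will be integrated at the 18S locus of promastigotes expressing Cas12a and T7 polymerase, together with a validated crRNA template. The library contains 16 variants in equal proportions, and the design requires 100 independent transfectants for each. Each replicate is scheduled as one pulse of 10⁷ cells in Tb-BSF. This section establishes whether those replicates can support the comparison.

A hasty assessment would reject these replicates because they put a pooled library through a low-efficiency buffer, overlooking how few transfectants are required. Sixteen variants at 100-fold coverage need 1,600. At roughly one per 2,000 cells, each scheduled pulse should supply about 5,000.

The buffer becomes limiting when variants multiplied by coverage approaches the millions. Such libraries call for Cas12a cutting together with the Lonza Basic Parasite Nucleofector kit, which adds about 20-fold, using 10⁸ cells and 10 µg each of donor and crRNA template in 120 µL per kit cuvette. Our requirement is far below that scale, so we will proceed in Tb-BSF as scheduled.

For each replicate, we will plate a limiting dilution under selection before appreciable growth. Efficiency will be calculated as −ln(fraction of empty wells) divided by input cells per well, and multiplied by the cell input to estimate founders. Replicates will be accepted if they have at least 1,600 founders and sequencing shows all 16 variants near their plasmid proportions. Every passage will carry more than 1,600 viable transfectants.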